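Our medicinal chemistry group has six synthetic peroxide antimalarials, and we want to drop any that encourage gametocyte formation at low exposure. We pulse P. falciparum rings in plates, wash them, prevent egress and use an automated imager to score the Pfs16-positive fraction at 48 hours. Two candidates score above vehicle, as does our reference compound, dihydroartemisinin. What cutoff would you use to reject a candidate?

No cutoff on that signal alone would justify rejection. Your reference compound can itself raise same-cycle Pfs16 positivity in treated rings while the number of developing gametocytes shows no increase. Support for this is slim, and nobody should assume that other peroxides behave alike, but it means your hits need confirmation.

Retest both candidates beside vehicle and the reference, at doses that leave most parasites alive in unblocked wells. Following the day-0 washout, maintain the assay wells in N-acetylglucosamine. Determine parasitaemia for each condition on day 1, ahead of schizont rupture. On day 4, score Giemsa smears for definite D-shaped or elongated gametocytes and ignore ambiguous round cells. Percentage conversion is 100 times day-4 gametocytaemia divided by day-1 parasitaemia. Inspect the raw gametocytaemia as well, since parasite loss can inflate the quotient.

Flag a compound for increased conversion when these counts or an independent reporter confirm it. A later smear checks for delay, while an early reporter such as gexp02 helps reveal conversion followed by death. List Pfs16-only hits as unconfirmed, and assess next-cycle effects separately.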